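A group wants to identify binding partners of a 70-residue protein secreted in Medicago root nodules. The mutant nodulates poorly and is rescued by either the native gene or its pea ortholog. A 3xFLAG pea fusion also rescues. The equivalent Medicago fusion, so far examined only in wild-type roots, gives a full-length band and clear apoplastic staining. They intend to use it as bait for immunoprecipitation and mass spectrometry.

**1. What must be settled before the partner list can be trusted?**

They must establish that the bait is active. Interchangeable orthologs can differ in charge, processing or terminal structure, so the tag that pea tolerates could completely disable the Medicago protein. Disabled bait may still reach the apoplast intact, yet miss its real partners.

**2. How should they choose the bait?**

They should introduce this fusion, a shorter-tagged version and a version tagged elsewhere into the mutant, retaining the pea fusion. Each needs ln(0.05)/ln(1 − p) independent lines, rounded up, where p is the fraction of untagged lines that rescue. At p = 0.5, five lines give at least a 95% chance of seeing rescue by an equally active fusion. They should count nodules against wild type, mutant and untagged complement, and drop designs that are repeatedly secreted intact without rescuing.

**3. What if only the pea fusion works?**

It becomes their stated surrogate for imaging and pull-downs. They should confirm that untagged Medicago protein occupies the same compartment by fractionation and blotting, with compartment and leakage markers, then retest candidate partners against that native protein.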